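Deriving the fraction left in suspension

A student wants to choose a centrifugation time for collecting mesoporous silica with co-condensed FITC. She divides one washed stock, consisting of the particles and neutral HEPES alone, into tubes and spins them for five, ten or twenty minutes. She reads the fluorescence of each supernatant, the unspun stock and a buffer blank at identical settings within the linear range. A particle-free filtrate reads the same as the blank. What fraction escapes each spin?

Each reading is F = B + kc, where B is the blank, c is concentration and k is brightness per unit concentration. Dividing a supernatant's net signal by the stock's gives (F − B)/(F₀ − B) = (k/k₀)(c/c₀).

If only one sample carried adsorbed PEG-PEI, its brightness could be roughly 5 to 20 times lower, calling for alkaline dissolution and separate standards. This stock contains no polymer, and every tube holds the same particles and buffer. Thus k = k₀, and the uncollected fraction is simply c/c₀ = (F − B)/(F₀ − B).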